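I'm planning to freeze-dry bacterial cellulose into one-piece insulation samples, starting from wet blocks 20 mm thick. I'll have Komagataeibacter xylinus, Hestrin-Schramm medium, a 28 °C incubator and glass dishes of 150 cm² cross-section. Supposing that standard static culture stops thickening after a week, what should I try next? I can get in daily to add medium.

Best answer: Feeding from above will keep it growing, but consider what the medium lands on: a loose layer, getting heavier by the day. Anything like that is liable to be swamped, and surface growth then starts again over it. With this organism, even 1 mm a day produces a heap of unbonded sheets, so you'd have plenty of cellulose and no block.

Start again with the first pellicle anchored. Fasten woven stainless mesh level in the dish, and pour inoculated medium until it just reaches the mesh. Get 1 mm openings, because the cellulose must grow into them to hold. It won't attach to 0.2 mm, and 2 mm hangs on to more of your harvest. When the pellicle has formed, add 15 mL on top daily, and expect to peel off your block after three to four weeks of feeding.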